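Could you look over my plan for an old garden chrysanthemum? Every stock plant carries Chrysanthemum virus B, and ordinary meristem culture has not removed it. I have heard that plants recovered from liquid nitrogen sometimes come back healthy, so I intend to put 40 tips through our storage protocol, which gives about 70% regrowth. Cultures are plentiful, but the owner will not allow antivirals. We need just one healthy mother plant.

Your plan is likely to return many plants that are still infected. A storage protocol protects as many cells as possible, probably including infected ones beside the meristem. Aim instead for a PVS2 exposure so long that just 3–5% of frozen tips regrow. Do not expect a cure from cutting the time, extending it modestly or omitting the nitrogen.

Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours. Give pilot groups 120, 135 or 150 minutes of PVS2 at 22°C, then freeze them on foil for an hour. Thaw in 1.2 M sucrose prewarmed to 40°C, leaving them for 20 minutes at room temperature. After a night on 0.6 M sucrose, move them to recovery medium, with the first week in darkness.

Choose the time at which a few percent make real shoots, and repeat it with several hundred tips. This target rests on limited potato work, so your own tests must decide. Run RT-qPCR on all regenerants after three months, and again on negatives after three months under glass.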